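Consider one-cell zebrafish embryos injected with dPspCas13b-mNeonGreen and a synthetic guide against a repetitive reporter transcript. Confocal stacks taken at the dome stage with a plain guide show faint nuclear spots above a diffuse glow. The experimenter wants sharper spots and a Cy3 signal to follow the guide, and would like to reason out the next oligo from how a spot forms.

Attaching Cy3 at the 3′ end could erase the spots and falsely suggest that nothing is transcribed. A spot appears when many fluorescent proteins gather on RNA. Each needs a guide whose spacer pairs with the target and whose direct repeat it recognizes. Chemistry therefore belongs at the spacer's free tip, with the repeat left native. That means 5′ for PspCas13b and 3′ for RfxCas13d. Order 5′ Cy3 here, which by itself usually improves contrast. Disrupted recognition is a likely but unproven explanation, so check the new guide against the plain one.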